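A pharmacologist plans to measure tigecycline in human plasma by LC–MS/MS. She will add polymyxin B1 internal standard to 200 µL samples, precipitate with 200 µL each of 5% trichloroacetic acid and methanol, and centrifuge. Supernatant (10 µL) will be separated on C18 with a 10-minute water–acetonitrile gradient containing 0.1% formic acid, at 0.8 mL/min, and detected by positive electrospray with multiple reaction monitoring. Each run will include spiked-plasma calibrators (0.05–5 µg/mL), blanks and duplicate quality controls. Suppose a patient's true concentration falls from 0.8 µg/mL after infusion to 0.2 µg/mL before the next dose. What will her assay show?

Acid and methanol precipitate the plasma proteins and release bound tigecycline, so the assay measures total drug. The roughly threefold dilution leaves about 0.07 µg/mL in the trough extract, or roughly 0.7 ng per injection, which is ample for multiple reaction monitoring.

The internal standard deserves a thought, because polymyxin B1 is a lipopeptide and will not track tigecycline's recovery or ion suppression as closely as a labelled analogue would. However, the calibrators are made in plasma and processed identically, so consistent differences are absorbed into the calibration, and the quality controls check each run. To erase the fall, matrix effects would have to differ about fourfold between two samples from the same patient, which is implausible with this dilution and gradient separation.

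Both concentrations lie well within the calibrated range, and the lower is four times the bottom standard. Her assay should read about 0.8 µg/mL after infusion and 0.2 µg/mL before the next dose, each within roughly 15%, showing the true fourfold decline.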